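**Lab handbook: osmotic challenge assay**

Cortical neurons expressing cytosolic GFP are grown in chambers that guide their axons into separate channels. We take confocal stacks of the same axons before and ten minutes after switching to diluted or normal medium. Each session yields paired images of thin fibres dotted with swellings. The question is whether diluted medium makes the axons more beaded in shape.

Swelling counts need calibration when they are used to estimate synapses, since a fill shows non-synaptic bulges and gives no sign of synapses on smooth shafts. Labs find different amounts of mismatch, so anyone making that inference should check their own axons. This assay asks about shape itself, which GFP shows directly. Count in the ordinary way, without a synaptic correction.

1. Keep imaging settings constant and avoid saturation, because both affect apparent width.
2. Define a bead by its width relative to the adjacent shaft before scoring, so that one rule applies to every image.
3. Hide the treatment and time point, so that expectations cannot decide borderline cases.
4. Trace the same stretch in both images and divide bead count N by length L. This makes stretches of different lengths comparable.
5. Subtract each axon's starting density, since some beads were already present.
6. Compare the changes in diluted and normal medium across independent cultures, because axons sharing a chamber are not independent. Report the result as beads per 100 µm.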